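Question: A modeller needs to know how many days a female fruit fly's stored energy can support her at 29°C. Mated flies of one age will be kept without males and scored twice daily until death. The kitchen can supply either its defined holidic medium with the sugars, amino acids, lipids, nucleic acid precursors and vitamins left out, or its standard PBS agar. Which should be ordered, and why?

Model answer: Harassment by males could shorten life, but none are present. What matters is that a lifetime will be converted into an energy budget. That conversion assumes that fuel alone sets the time of death, which is doubtful whenever removing fuel changes other conditions too.

PBS replaces the diet's mineral mixture with mainly sodium chloride, and flies on it can die earlier than their energy stores dictate. The model would then drain their reserves too quickly and omit the late phase in which oenocyte lipid declines.

Order the first medium, which retains salts, trace metals and buffer in 2% agar. It supports longer survival, reaching about ten days at the upper end, though why is unsettled. Include a pH-matched batch without acetic acid to check the buffer's few calories. Measure triglyceride and glycogen near death, and give the modeller the survival curve labelled with its medium, strain, sex and temperature.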